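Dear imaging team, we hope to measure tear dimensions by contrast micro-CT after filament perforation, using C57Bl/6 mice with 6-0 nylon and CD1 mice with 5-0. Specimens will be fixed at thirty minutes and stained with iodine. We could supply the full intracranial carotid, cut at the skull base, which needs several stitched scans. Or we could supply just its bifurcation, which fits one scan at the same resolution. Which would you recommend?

Reply: The single scan saves time only if an instrument that you can't watch always stops at the same spot. With a stiff probe and a bending passage, that is doubtful. The tip may go through at a turn, and differences in the passage or the probe may change how often it does.

The mouse internal carotid turns just after entering the skull, by about 55° in C57Bl/6 and 16° in CD1. In C57Bl/6, the filament usually appears to exit this proximal segment, probably because of the bend. CD1 exits seem more scattered, with perhaps half proximal. The evidence is limited and doesn't separate strain from filament size, nor will your design. Scanning only the bifurcation could lose most of your tears, and lose them unequally, leaving you comparing two unrepresentative remnants.

Please send the full length. Beforehand, map each strain with its own filament in freshly euthanized animals, leaving the filament in place to reveal its exit. At collection, ease the brain back until you see the carotid canal, and cut flush with its inner opening. Keep a middle cerebral stump and the proximal anterior cerebral artery at the far end. We will scan from the proximal cut and measure only breaches with intact vessel on both sides. Send the skull bases too, so that we can inspect the stump whenever a tear is absent or runs into that cut.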